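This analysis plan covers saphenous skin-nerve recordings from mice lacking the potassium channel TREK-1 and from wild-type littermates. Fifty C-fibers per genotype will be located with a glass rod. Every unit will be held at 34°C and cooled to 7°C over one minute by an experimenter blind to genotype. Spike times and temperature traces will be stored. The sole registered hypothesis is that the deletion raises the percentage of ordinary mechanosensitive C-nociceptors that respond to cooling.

The standard analysis divides cold responders by all mechanically located nociceptors tested, and we will use it. Such samples can mislead when the aim is to describe all cold sensitivity in a mutant, because a rare class of strong responders may never be encountered. That aim calls for a second, non-contact search with ice. Our registered outcome is prevalence within a common, mechanically defined population, which the rod samples appropriately. Adding units chosen for their cold response would inflate that percentage.

We will fix the nociceptor and response criteria before unblinding and retain every qualifying unit in the denominator, including those silent during cooling. Exclusions will be limited to lost single-unit isolation or a failed temperature ramp.

For each genotype, we will report responders, units tested and animals used. The comparison will use logistic regression that accounts for clustering by mouse, with a 95% confidence interval for the effect. A wide interval spanning zero effect will be described as inconclusive. Conclusions will apply to ordinary mechanosensitive C-nociceptors.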